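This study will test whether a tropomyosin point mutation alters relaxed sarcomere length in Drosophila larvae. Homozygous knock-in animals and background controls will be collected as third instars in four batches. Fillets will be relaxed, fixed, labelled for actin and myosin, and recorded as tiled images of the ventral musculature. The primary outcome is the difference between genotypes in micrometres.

The conventional analysis compares all third instars by genotype, but it confounds the mutation with growth, because sarcomeres are longer in larger larvae. We will therefore match on fibre length.

Only uniformly pinned VL3 muscles will be scored, each with its attachment-to-attachment length. Tubby carriers will be ineligible because the marker shortens sarcomeres. As findings on size dependence are inconsistent across laboratories, a pilot will estimate the slope in each genotype. We will then lock an eligibility window, provisionally 400–500 µm, and dissect surplus animals to cover losses.

The primary comparison will use per-larva means of eligible fibres, with exclusions and fibre-length balance reported. A supporting model, `sarcomere_length ~ genotype + fibre_length + batch`, will be checked for genotype-specific slopes. Poor overlap will trigger further collection. If the mutation causes hypercontraction, unmatched estimates and body mass will accompany the matched result.

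Crawling speed and A-band length will be secondary outcomes. Because diminished contraction can lengthen sarcomeres, a matched difference alone will not establish direct regulation.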